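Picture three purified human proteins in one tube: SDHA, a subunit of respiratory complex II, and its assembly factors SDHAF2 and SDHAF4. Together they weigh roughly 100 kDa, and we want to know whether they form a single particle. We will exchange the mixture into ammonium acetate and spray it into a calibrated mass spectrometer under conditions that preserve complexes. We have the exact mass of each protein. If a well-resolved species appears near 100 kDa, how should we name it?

Most of you would start by adding up the three masses, so let us ask whether that is safe. It fails when distance travelled through a gel stands in for mass. On 10% native gels, purified human SDHA complexes containing SDHAF4 run near 150 kDa, although they weigh about 100 kDa or less. Laboratories differ on those positions, which is why anyone reading such a gel should check it with purified standards and confirm binding by co-immunoprecipitation.

But look at our instrument. It measures the ratio of mass to charge, and the spacing of neighboring peaks tells us the charge. Nothing is being sieved through a gel, so the number we get is the particle's mass.

Convert the peak series to a mass, then write down the sums for SDHA alone, each pair and the trio, allowing for any bound flavin. Each assembly factor contributes on the order of ten kilodaltons, which a well-resolved spectrum easily distinguishes. If the mass matches the sum for all three, report the three-protein complex.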